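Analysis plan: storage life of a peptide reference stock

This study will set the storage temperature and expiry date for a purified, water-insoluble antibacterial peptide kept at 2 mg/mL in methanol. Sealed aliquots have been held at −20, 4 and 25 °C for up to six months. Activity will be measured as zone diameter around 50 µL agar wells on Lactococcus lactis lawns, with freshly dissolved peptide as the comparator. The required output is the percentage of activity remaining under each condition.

Assay every aliquot as a wide dilution series, and calculate remaining activity only where zones rise with dose. A hydrophobic peptide's zone can peak and then vanish at higher loading. Undiluted fresh stock could therefore look inactive, and partial degradation could even enlarge a zone. This decline is sparsely documented, so a pilot will check for it here.

Fresh and stored material will be tested at nominal doses of 0.05, 0.5, 5, 50 and 100 µg in 50 µL, with concentrations recorded and methanol controls included. Twofold steps will then define the peak and both limits, with wells spaced for the widest pilot zone. Blank high doses will be repeated beside an active dilution of the same aliquot.

Plots will retain all blanks and identify the lowest active, best and highest active doses. Squared zone width will be regressed on log dose below the peak only. Where slopes are parallel, percentage activity will equal 100 × fresh dose ÷ nominal stored dose giving the same zone. Expiry will be assigned from these percentages.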